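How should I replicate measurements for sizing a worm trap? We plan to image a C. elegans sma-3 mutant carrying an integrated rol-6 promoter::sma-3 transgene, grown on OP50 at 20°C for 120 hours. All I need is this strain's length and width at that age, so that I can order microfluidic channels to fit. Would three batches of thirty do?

Your construct resembles a known source of false negatives, in which a promoter works in the right cells but serves its cargo poorly. Collagen promoters can give no Smad length rescue, perhaps because they cycle with molts. Results vary by lab, so someone mapping the site of action should start with elt-3 and check negatives in combination with pharyngeal expression.

But you are drawing no conclusion about a tissue. Whether rescue is strong or absent, the channels must fit the animals as they are. Three independently grown batches of thirty are reasonable. Measure at your imaging age, and order channels to cover the observed range.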